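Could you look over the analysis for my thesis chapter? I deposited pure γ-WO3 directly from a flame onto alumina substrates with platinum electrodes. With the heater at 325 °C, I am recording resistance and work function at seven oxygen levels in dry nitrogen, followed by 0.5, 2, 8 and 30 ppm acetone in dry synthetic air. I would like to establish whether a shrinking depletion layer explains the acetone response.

Normally you would treat the oxygen curve as pure band bending and compare acetone against it, but your material may not supply such a curve. Its resistance can vary non-monotonically with work function, so a forced line would misassign the acetone shifts. Dipoles from molecularly adsorbed oxygen are a possible, unproven explanation.

After verifying the setup on SnO2, run your seven levels upward and downward. Graph each signal against oxygen. Keep the reference only if both increase reversibly and ln R is linear in φ. Otherwise, put those points in the chapter without a fit.

Then let acetone answer your question, since it can remain log-linear at constant oxygen. Regress Δφ on ln(R/R_air) and divide the slope by kT, 51.5 meV, to obtain m. A result near one is consistent with your depletion picture, although a proportional dipole term could be hidden within it. A result far below one calls for a noise check and spectroscopy. Without an independently validated reference slope, avoid quoting a single affinity change.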